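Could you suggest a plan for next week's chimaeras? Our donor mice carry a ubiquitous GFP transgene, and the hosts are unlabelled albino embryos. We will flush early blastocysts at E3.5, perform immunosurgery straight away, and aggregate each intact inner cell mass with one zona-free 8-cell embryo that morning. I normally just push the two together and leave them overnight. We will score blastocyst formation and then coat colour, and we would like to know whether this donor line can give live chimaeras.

Your normal procedure is suitable. The side that touches the host matters for late inner cell masses, at about E4.5, when the primitive endoderm has sorted into a polarised layer. That layer must then face the blastomeres, because it otherwise stays on the outside in place of trophectoderm, and the embryo can implant without reaching term. You are isolating and using yours at E3.5, before that layer forms. There is no endoderm face to position, so you need neither an orientation step nor an additional reporter.

Place each inner cell mass and its host in M2 with 300 µg/ml phytohaemagglutinin, and nudge them together whichever way they lie. Once they adhere, rinse them in M2 and culture each pair in KSOM under oil. Check that they are still attached before closing the incubator.

After about 24 hours, use the GFP to confirm that donor cells have been incorporated, and transfer healthy embryos to the oviducts of day-one pseudopregnant recipients. Record births per embryo transferred, and score chimaerism by coat colour and fluorescence as planned.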